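Equal bands on a protein blot are easily misread as equal activity. Cells engineered to produce the nutrient transporter SLC7A11 usually import less than cells that naturally hold as much. The likely explanation is a queue for a helper protein that takes several transporters to the cell surface.

Immunologists meet something similar in a mutant of the virus detector RIG-I. It collects more RNA than normal, but hardly any that triggers an alarm, probably because the cell's own RNA fills it up. In each case, performance seems to depend on who else is waiting.

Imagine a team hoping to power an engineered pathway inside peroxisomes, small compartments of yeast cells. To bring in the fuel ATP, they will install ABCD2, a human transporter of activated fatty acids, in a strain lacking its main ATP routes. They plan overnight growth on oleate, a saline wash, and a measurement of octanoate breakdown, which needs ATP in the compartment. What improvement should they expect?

This design also sends two kinds of traffic through one door, and heavy traffic of one kind delays the other. The door is ABCD2. Oleate becomes oleoyl-CoA, a favoured cargo that apparently gets in ahead of ATP. The team should expect little or no improvement, even with the wash, and might reject a working part.

To see ABCD2 supply ATP, they should grow the yeast overnight on 2% ethanol, using a promoter that works without oleate. The medium must contain no added fatty acids, including the oleate hidden in the detergent Tween 80. Such cells still break down enough octanoate for the test, and should outperform ethanol-grown controls lacking the transporter.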